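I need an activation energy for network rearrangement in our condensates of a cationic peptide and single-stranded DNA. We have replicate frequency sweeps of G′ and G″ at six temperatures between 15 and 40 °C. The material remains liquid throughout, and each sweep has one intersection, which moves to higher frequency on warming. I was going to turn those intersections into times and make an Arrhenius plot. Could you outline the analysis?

Build the plot from the slower time of a two-component Maxwell fit at each temperature. The intersection can follow fast conformational motion once that mode's viscosity exceeds roughly a quarter of the network mode's. Your times could then be severalfold to over tenfold too short, and any change in that factor with temperature would distort the slope.

1. Jointly fit G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²], with ω in rad/s, nonnegative viscosities η₀ and η₁, and times τ₀ < τ₁. Minimize logarithmic residuals from several starts.
2. Drop to a simpler model wherever the residuals and an information criterion support it.
3. Make sure each sweep reaches below 1/τ₁, especially the coldest, and that η₀ + η₁ reproduces low-frequency G″/ω.
4. Plot ln τ₁ against 1/T, with T in kelvin. If the plot is straight, multiply its slope by the gas constant. Bootstrap replicates through the whole calculation for an interval.

Call the result an apparent activation energy, since linking τ₁ to network rearrangement rests on theory.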